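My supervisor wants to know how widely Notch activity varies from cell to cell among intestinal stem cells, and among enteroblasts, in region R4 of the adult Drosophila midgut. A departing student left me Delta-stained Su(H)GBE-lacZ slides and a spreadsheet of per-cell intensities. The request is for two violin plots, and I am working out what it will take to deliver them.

I will need fresh dissections. Su(H)GBE-lacZ leaves stem cells at background even though they signal at a low level, so their spread in this spreadsheet is largely staining noise. With E(spl)mβ-lacZ, I can expect weak expression in Delta-positive cells and intense expression in enteroblasts.

I will image that line beside reporter-free guts, subtract the matching background median, and keep every value without thresholding. A third violin will show stem cells after adult Notch knockdown, which should sink towards zero. Even then, the spread describes accumulated reporter, which may not scale linearly with signalling.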